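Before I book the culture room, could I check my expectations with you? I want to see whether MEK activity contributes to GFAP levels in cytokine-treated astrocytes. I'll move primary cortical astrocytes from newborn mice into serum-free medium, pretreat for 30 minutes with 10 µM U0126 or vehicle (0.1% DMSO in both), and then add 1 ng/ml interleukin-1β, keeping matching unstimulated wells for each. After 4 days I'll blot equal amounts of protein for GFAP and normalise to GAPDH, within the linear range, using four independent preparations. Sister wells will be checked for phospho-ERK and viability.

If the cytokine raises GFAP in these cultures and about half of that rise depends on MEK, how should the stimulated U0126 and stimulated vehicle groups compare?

Let's put the amounts side by side first. One millilitre of 10 µM U0126 holds 10 nmol of drug, while the cells contain roughly a picomole of MEK or less, so binding cannot exhaust it. The concentration is about a hundred times its biochemical IC50, there is no serum to bind it, and 30 minutes is ample for entry.

Next we compare the timescales. Could inhibition fade over four days? We could lose several-fold in active drug and still inhibit substantially, and the cytokine signal is likely strongest early, when the drug is fresh. Including day 4 among the phospho-ERK sister wells would reveal any important rebound. GFAP turns over slowly, over days or longer, but we are preventing new accumulation, so we don't need the existing protein to disappear.

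That existing pool does affect the size of the difference, because we are halving only the rise. U0126 might also lower basal GFAP, but our matching unstimulated wells let us measure that and compare each stimulated group with its own baseline.

We should therefore expect less GFAP in stimulated U0126 wells than in stimulated vehicle wells, but still more than in unstimulated wells. For illustration, if vehicle goes from 1.0 to 2.0 and the drug leaves the baseline unchanged, U0126 should go from 1.0 to about 1.5. That is half the induction, but a band only about 25% weaker. The plan is suitable for testing this.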